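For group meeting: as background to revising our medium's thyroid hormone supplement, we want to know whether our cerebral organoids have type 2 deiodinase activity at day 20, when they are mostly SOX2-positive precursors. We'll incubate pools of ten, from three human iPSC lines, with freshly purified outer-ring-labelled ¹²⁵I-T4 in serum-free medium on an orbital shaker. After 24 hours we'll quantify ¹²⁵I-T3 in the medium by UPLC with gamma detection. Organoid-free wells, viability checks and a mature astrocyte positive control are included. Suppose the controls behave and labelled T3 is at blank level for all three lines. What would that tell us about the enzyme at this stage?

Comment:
We would be measuring T3 that was made, survived and reached the medium, so we should ask which of those steps a blank could reflect. Tracer quality and detection are unlikely explanations, because the T4 is freshly purified and the astrocytes would have given a peak. Outer-ring deiodination releases about half the label as iodide, but that costs us only a factor of two and applies to the astrocytes equally.

Access is less well matched, since an organoid has a poorly supplied interior and may use different transporters. Still, we have ten per well, shaken for 24 hours without serum, and plenty of precursors lie near the surface. Restricted uptake could shrink our signal, though it seems unlikely to erase it alone.

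What happens to the hormone inside is harder to dismiss. Mature astrocytes are good at making and exporting T3, whereas early neural tissue tends to be rich in type 3 deiodinase. That enzyme removes an inner-ring iodine, diverting T4 to reverse T3 and turning new T3 into 3,3'-T2. Our precursors could therefore have working type 2 enzyme and destroy its product before any escapes. The astrocytes would not warn us, and agreement among three lines would not help, because all share the same developmental stage. For the supplement this matters, as failure to activate T4 and rapid destruction of both hormones call for different changes.

We would read the blank as no detectable net release of T3, leaving type 2 activity unresolved. We are confident about that limit, although masking is only a plausible risk. To go further, we should quantify reverse T3, T2 and iodide in the same runs, since inner-ring removal leaves our label attached, and T2 with excess iodide would point to outer-ring activity. We should also freeze parallel pools for a sonicate iodide-release assay with dithiothreitol, using propylthiouracil to block type 1 and excess unlabelled T3 to saturate type 3.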